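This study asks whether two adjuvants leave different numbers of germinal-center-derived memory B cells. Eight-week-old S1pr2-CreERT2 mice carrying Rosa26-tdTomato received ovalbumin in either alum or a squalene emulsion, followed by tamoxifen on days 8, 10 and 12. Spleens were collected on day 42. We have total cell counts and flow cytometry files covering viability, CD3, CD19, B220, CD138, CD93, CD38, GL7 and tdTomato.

The primary outcome will be the number of resting, tdTomato-positive B cells per spleen.

We considered whether labeled naive cells could inflate this number. That happens with constitutive BAC Aicda-cre and a sensitive reporter, where developing B cells continually recombine the reporter and carry it into the mature pool. Our driver instead follows S1pr2, which within the B lineage chiefly marks germinal center cells, and it was activated only during the immune response. Developmental Aicda expression cannot switch on this reporter, so the standard gate is appropriate.

We will select live CD3⁻CD19⁺B220⁺CD138⁻ singlets, followed by CD93⁻CD38⁺GL7⁻tdTomato⁺ cells. Their fraction of live cells will be multiplied by the viable spleen count. We will compare log counts between adjuvants, treating each mouse as one replicate.

Because laboratories report differing backgrounds with reporter lines, routine quality control will include viewing tdTomato in CD93⁺ cells. We plan no subtraction or additional memory-marker requirement, which would discard valid cells. Conclusions will apply to descendants of cells labeled during the tamoxifen window.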